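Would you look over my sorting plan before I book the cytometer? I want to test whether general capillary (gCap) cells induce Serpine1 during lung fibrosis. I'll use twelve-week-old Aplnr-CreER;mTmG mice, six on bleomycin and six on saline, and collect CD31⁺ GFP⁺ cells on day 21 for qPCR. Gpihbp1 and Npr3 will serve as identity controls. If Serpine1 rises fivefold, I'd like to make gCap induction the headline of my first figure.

Sorting on GFP and confirming capillary markers is the usual approach, but it passes cells that are not gCap. This driver also labels some arterial and venous endothelium, about 4% of labeled cells in sections, and the venous subset expresses both your controls. Strong induction in that minority could raise your bulk reading.

The most useful addition is histology. Reserve age-matched reporter lungs from both arms on day 21, and detect Serpine1 RNA alongside GFP. Identify veins and arteries by anatomy together with Slc6a2 and αSMA staining, then score them separately from capillaries.

At the cytometer, the first thing to try is adding CD157⁻ and Kit-high gates. Validate purity and yield in both arms, and save the cells with lower Kit, since activated gCap cells may end up among them.

Label the CD31⁺ GFP⁺ qPCR panel "gCap-enriched Aplnr-lineage endothelium," put the sections beside it, and use your gCap headline once they show Serpine1 rising in labeled capillaries.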